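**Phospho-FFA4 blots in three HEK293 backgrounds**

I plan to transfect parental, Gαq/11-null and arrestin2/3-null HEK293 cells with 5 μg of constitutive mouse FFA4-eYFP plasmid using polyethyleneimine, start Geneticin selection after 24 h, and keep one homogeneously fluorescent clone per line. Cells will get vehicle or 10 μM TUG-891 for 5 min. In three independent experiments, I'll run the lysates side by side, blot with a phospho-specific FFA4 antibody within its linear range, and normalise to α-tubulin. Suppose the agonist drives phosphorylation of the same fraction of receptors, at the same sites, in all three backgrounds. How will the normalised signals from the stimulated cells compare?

I start with what the band measures: the phosphorylated fraction multiplied by the amount of receptor loaded. Tubulin normalisation grew up around comparing treated and untreated samples of the same cells, where the target's abundance per cell can be assumed constant. Do three separately selected stable clones have that property?

Nothing here ensures it. The same 5 μg of plasmid gives different copy numbers and integration sites in each clone, and Geneticin only demands enough resistance to survive. Homogeneous fluorescence tells me that cells within a clone resemble each other, but not that the three clones are equally bright. Such clones commonly differ severalfold, and even a twofold difference would look like a substantial effect of the knockout. Tubulin cannot correct this, and three experiments on the same clones will simply reproduce it.

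I also wonder whether arrestin loss could change receptor abundance by reducing internalisation. Five minutes allows little degradation, though, and internalised receptor remains in a whole-cell lysate, so that should matter little.

I therefore expect the normalised signals to differ, tracking each clone's receptor expression despite identical fractional phosphorylation. Their order cannot be predicted from genotype. I would probe the same lysates for total FFA4-eYFP with an anti-GFP antibody, also within its linear range, and divide the phospho signal by that. Ideally I would also choose clones with matched eYFP intensity by flow cytometry. Under your supposition, the phospho-to-total ratios should then be about equal.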